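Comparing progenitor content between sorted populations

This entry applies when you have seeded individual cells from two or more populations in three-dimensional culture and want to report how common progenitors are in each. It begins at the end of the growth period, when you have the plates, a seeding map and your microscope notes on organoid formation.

1. Keep the cultures alive, because your notes cannot establish progenitor frequency. Small clones escape notice, making some populations seem falsely poor. For mammary luminal cells, expect roughly a twofold undercount.

2. Dissociate each well on its own, even if nothing shows. Harvesting only organoids would preserve the bias.

3. Replate under colony conditions that support every population. Dilute big clones for counting, but transfer all of any other harvest to avoid losing rare colony-forming cells.

4. Divide wells giving epithelial colonies by wells tested to obtain frequency. Check whether demanding several colonies alters the conclusion, as one could be an undivided founder.

5. Divide colonies by the fraction transferred to obtain clone output. Present its median and distribution separately, since equally common progenitors can differ greatly in yield.

6. Compare your notes with the colony scores for each population, because the undercount is poorly established across systems.

7. State what was measured. Replating detects potential after culture, so pre-existing activity needs a fresh-cell assay. If you skipped replating, claim only visible organoid formation.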